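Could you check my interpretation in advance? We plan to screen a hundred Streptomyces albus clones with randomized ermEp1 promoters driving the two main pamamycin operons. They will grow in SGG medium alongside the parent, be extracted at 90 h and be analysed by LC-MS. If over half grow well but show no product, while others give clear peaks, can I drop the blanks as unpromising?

You are reading many different clones at a single time, which can make a good candidate look inactive if its working period falls elsewhere. These promoters can indeed push first product from around 12 h to 24 h and keep it accumulating for days, so their strength alone doesn't tell you their timing.

For that lag to create blanks, though, you would have to sample before product had built up. Your extraction comes nearly three days after the delayed onset, at a time well suited to this library. A majority of nonproducers is also normal when both promoters are randomized. Drop the blanks and take your best producers forward.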